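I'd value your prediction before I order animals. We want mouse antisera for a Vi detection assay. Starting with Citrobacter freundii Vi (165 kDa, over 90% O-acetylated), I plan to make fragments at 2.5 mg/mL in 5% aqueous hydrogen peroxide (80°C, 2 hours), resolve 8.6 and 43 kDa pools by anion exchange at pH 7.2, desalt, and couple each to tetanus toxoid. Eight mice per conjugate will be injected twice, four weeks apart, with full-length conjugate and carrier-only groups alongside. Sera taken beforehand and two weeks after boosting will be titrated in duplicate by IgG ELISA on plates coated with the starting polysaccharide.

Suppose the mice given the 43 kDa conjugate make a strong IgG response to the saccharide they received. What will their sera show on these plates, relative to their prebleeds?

They should bind strongly, with IgG titres far above the prebleeds, which should sit near background. A 43 kDa fragment has roughly 165 repeats and an antibody sees only a handful, so it shares its main epitopes with your coating polysaccharide.

Could hot peroxide change those epitopes, particularly the O-acetyl groups? It would have to alter most repeats to abolish recognition. But going from 165 to 43 kDa takes only about three cuts among some 630 linkages, which suggests light oxidation. Acetyl loss is mainly promoted by alkali, which both your cleavage and separation avoid. Even partial loss would leave plenty of shared epitopes, so I'd go ahead with these plates.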